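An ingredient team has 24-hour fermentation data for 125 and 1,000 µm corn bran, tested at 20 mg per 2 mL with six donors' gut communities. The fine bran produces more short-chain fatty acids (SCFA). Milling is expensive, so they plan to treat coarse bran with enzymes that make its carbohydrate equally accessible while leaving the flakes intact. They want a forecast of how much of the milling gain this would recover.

Forecasting the whole gain assumes that milling changes only nutrition. Yet inert particles can modestly raise SCFA, finer ones more, even after 24 hours in 5% glucose. As an approximation, write:

SCFA = donor baseline + nutritional contribution + physical contribution.

Taking fine minus coarse within a donor cancels the baseline:

Δbran ≈ Δnutrition + Δphysical.

Enzymes that leave flakes intact target the first term. To estimate the second, use washed inert beads of both diameters at 0 to 500 mg with the same donors. Starved cultures would hide it, so give bead tubes and bead-free controls equal glucose, both at 5% and at a level matching the bran's yield. Fit SCFA ~ bead size + bead mass + (1 | donor) at each level.

A sphere's area per volume is 6/diameter, so total area = 6 × mass / (density × diameter). Choose bead loads with areas near the bran's, giving:

Recoverable gain ≈ Δbran − Δbeads.

This forecast is rough, because area matching is untested and shape, chemistry and carbon supply differ. Laboratories report mixed bead effects, so measure yours before discounting anything.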